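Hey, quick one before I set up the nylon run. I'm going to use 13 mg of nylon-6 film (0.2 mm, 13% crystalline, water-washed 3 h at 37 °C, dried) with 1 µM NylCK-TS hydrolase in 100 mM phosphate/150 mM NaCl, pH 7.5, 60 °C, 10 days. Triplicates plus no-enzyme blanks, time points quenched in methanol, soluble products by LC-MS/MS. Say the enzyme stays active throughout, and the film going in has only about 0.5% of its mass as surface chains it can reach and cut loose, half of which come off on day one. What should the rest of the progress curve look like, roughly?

Let's picture a chain at the film surface. During the wash, water gets between its amide groups and lowers the glass transition to below room temperature, so it can already rearrange. Drying stiffens it, and the 60 °C buffer loosens it again. Water can reach its buried neighbors, but an enzyme several nanometers across cannot.

Could our chain crystallize before it gets cut? A film at 13% crystallinity has room to anneal, and some ordering is likely. But the easiest rearrangements had their chance during the wash, and further annealing should be fastest in the first warm hours, which our day-one figure already includes. Loose surface ends and loops are also poor candidates for joining crystals. To change the picture, annealing would have to hide much of the remaining pool during days two and three. A slightly lower plateau or slower tail is more plausible.

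Once cut loose, our chain may be trimmed into shorter pieces until methanol stops the enzyme. That changes the molecule count but conserves the repeat units, so we should sum products as 6-aminohexanoate equivalents after subtracting the blanks.

Now we can draw the curve. Our pool is 0.5% of 13 mg, or 65 µg, which is about 0.57 µmol of repeat units. If release is proportional to what remains, the half-life is one day. We get roughly 33 µg on day one, 49 on day two, 57 on day three and 63 on day five, with harder-to-reach chains perhaps stretching the tail. So we expect a quick rise that is nearly flat from about day five through day ten, at or a little below 0.5% conversion. The enzyme has run out of reachable substrate, so adding more enzyme should do little, while fresh film should restart release.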